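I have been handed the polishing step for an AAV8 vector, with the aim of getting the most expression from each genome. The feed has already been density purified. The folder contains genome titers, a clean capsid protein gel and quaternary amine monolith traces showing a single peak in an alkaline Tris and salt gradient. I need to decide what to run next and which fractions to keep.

One peak could simply mean poor resolution. Full capsids with the VP1-unique region exposed share the density and genome of normal ones, and a denaturing gel cannot distinguish them. Without magnesium they mostly coelute too, so shaving the tail would achieve little.

My main change will be 10 mM MgCl₂ throughout equilibration, washing and elution at pH 9.0. I have no grounds to trust the usual 2 mM for this serotype. I will dilute the load without magnesium, ramp to roughly 250 mM NaCl, and reject the peak that follows the main full peak. If it stays unresolved, I will compare 2, 5 and 10 mM on small loads. Everything gets neutralized promptly.

To identify the late material, I will test intact particles with an antibody against that region, alongside a control heated at 60°C for 15 minutes. I expect exposure to distinguish them much more clearly than deamidation.

Their lower potency is not firmly established, so I need genome-matched dose curves. Even discarding a completely inactive tenth would improve potency only about 11%.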